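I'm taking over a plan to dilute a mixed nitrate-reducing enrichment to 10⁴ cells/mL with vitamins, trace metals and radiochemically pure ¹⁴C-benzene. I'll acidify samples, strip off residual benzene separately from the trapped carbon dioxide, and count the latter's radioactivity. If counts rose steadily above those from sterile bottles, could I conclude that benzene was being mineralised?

Carbon dioxide is a communal product, and such totals can inflate one contributor, much as antibody assays inflate active ANGPTL3 protein by also detecting apparently inactive chains. Nitrite has this weakness in dilute enrichments, where it can build up, probably through vitamin use, while benzene sits untouched.

But the other substrates must be able to generate the signal. Here only benzene carries the label, so oxidising vitamins adds no counts.

I could draw that conclusion. I'll subtract the sterile counts as usual, divide by the radioactivity supplied, and report the fraction of benzene carbon mineralised.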